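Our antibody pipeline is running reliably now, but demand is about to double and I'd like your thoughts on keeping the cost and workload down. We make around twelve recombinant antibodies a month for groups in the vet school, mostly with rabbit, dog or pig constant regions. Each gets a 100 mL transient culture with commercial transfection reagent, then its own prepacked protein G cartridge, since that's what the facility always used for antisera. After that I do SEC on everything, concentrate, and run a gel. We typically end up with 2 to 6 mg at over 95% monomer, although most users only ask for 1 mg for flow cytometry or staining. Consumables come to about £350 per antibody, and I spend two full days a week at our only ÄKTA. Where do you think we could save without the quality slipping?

I'd drop routine preparative SEC and replace the cartridges with parallel gravity columns, which should free most of your ÄKTA time. Your 95% monomer is measured after SEC, so first check the affinity eluates from your next dozen preps. If they pass, just desalt, keeping a gel and ideally a quick analytical SEC as QC. Reserve polishing for failures and aggregate-sensitive work.

Use about 0.5 mL of alkali-stable protein A resin per prep. It suits rabbit and generally pig IgG, elutes more gently than protein G, and can be reused after cleaning with 0.1 M NaOH for 15 minutes. The facility's choice for antisera needn't carry over, since serum can contain several subclasses and each recombinant has only one. Dog subclasses vary, with IgG-B binding well and the others often poorly, so test each dog and pig backbone once and keep protein G where it works better. Check a blank elution for carryover, which matters in staining.

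Next, halve the cultures to 50 mL. That should give 1 to 3 mg even before you recover the SEC losses, and you can keep 100 mL for poor expressers. Eluting in small fractions will often let you skip concentrating too.

Finally, compare PEI with your current reagent on three antibodies, starting at 1 µg DNA per mL and 3:1 PEI to DNA by mass. It is far cheaper but may lower titres, so judge it on cost per delivered milligram.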